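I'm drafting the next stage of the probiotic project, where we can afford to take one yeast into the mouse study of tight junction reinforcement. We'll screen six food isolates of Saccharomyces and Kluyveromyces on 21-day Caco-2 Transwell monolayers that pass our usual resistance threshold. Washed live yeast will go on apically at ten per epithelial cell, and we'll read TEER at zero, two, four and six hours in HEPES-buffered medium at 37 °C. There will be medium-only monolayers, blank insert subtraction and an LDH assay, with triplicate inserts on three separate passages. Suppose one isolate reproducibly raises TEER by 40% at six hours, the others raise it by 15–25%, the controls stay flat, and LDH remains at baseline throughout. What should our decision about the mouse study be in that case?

A 40% rise would tell us that ions cross the insert less easily while that yeast is present. With every isolate raising resistance, I'd want to know whether we had ranked them by their effect on junctions or by something all live yeast do at different rates.

The flat controls argue against temperature drift or recovery from the medium change, and three passages make a fluke unlikely. Baseline LDH argues against membrane damage, though it cannot explain a rise. I'm also not worried about settled yeast acting as an insulator. At this dose they should form a thin, porous layer with very little resistance compared with the epithelium.

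Their metabolism is harder to dismiss. Over six hours in a small apical volume, they will consume glucose and release acids and carbon dioxide. HEPES limits the pH change but may not prevent it directly beneath the yeast. Lower pH can reduce cation passage through existing junctions, glucose depletion can alter epithelial ion transport, and trapped gas can reduce the conducting area. Any of these could raise TEER reproducibly without releasing LDH, and neither medium-only monolayers nor plain blanks would reveal it. Saccharomyces and Kluyveromyces isolates can differ considerably in growth and fermentation at 37 °C, so our winner might simply be the most active in this medium. I wouldn't expect that advantage to carry over reliably to a mouse gut.

These effects should largely fade when the medium is replaced, whereas reinforcement worth taking into animals should persist for a while. The isolate may well be doing something useful, but I'm fairly sure this screen alone could not establish that it is the best of the six.

I would therefore treat it as the front-runner and make the mouse decision conditional on two additions for all six isolates. After the six-hour reading, rinse and replace both compartments with fresh warm medium, including the controls, and reread TEER once they settle. Then measure Lucifer yellow passage across those same inserts. We take forward the isolate that best retains its resistance gain and lowers permeability, even if it wasn't the original winner, and hold the mouse study if none does.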